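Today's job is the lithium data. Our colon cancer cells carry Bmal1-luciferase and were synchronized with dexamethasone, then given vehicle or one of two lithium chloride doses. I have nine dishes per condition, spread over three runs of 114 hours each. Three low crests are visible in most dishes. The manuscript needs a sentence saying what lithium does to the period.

What could fool me with only three low crests? If lithium merely widens the last, its upstroke comes early and its downstroke late. I could get significant shortening and lengthening from identical dishes.

So that sentence needs five separate answers from the same detrended hours: damped cosine period, peak spacing, trough spacing, and upward and downward mean-crossing spacings. I'll permute labels within runs 10,000 times and Bonferroni-correct the ten dose-versus-vehicle comparisons. Agreement lets me name a direction. Significant opposite signs mean I write that no consistent change could be established.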